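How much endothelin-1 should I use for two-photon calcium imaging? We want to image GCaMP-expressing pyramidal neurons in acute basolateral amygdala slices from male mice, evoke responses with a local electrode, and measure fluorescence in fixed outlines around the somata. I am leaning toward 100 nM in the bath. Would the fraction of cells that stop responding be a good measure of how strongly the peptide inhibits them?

Bring the starting dose down to 200 pM. In whole-cell recordings from those neurons, that amount lowers firing without stopping it, while 1 nM already wipes out evoked action potentials. Nanomolar endothelin-1 also seems to squeeze down large vessels in the slice and make recordings unsteady, although that is less secure than the loss of spikes.

For imaging, any movement could carry a soma out of its outline or focal plane, and an unhealthy cell could stop responding too. Both would enter your count alongside truly inhibited neurons. A clean vehicle movie would not exclude either, because vehicle leaves vessels alone.

The dose comes from patch recordings, so check that it gives a resolvable change in your signal. In a few fresh slices, image baseline, 200 pM and then 1 nM, keeping a vessel and structural landmarks in view. Patch a cell in each field to follow spikes, resting potential, input resistance and series resistance. If it falls silent, try larger currents or washout.

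Build the experiment around response amplitude at 200 pM, and admit nanomolar nonresponders as inhibited only once you have shown a steady field and healthy cells that can fire again.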